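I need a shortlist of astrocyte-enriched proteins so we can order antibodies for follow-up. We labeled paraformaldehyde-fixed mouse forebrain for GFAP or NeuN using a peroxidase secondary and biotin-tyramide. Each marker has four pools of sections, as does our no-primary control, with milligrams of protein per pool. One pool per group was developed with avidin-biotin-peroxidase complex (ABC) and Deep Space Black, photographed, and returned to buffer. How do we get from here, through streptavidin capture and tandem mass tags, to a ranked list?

The usual approach is to leave out the developed pools for fear that avidin blocks capture, but this weakens your ranking. Three replicates instead of four widen each two-group 95% confidence interval by about 30%. Tissue stained this way remains usable, probably because hot detergent unfolds avidin while the biotin stays covalently attached.

1. Sonicate all twelve pools separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then heat at 99 °C for an hour.
2. Clarify, equalize protein, reduce and alkylate. Dilute to 2% SDS, capture on streptavidin, wash and digest on the beads.
3. Give each pool a randomized channel, recording its staining status.
4. Confirm that stained pools join their own groups in principal component analysis and a clustered heatmap. If they shift consistently beyond the scatter among unstained pools, add a staining covariate or exclude them.
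5. Rank proteins enriched over the control by their GFAP-to-NeuN ratio and its uncertainty.

Small staining effects on individual proteins have not been ruled out, so inspect each finalist's stained and unstained values before ordering.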